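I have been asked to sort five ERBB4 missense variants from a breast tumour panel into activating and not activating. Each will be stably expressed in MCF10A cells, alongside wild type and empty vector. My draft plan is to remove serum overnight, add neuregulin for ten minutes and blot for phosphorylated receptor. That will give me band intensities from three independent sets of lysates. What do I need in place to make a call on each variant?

Overnight starvation and a short pulse is the standard assay, but in MCF10A it gives false negatives. The activating variants S303F, E452K and L798R all look like wild type under that treatment, yet exceed it after eight days without EGF. If I wrote "not activating" beside every matching band, I could throw away real gains of function. Those bands only justify "undetermined", so I will build the job around the long culture.

First I need to add an S303F line as my positive control. All lines should be at early, matched passages, because ten or more weeks in EGF medium costs these cells their wild-type expression while S303F persists.

I will grow each line for eight days in EGF-free medium containing 10% serum, in one set with 50 ng/mL neuregulin-1β and one without. Then I will lyse them and probe for phospho-ERBB4, total ERBB4 and actin.

A stronger phospho band relative to actin could partly mean more receptor. I will therefore also divide phospho by total ERBB4 and compare that ratio with wild type in the same medium.

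For growth, I will seed 2,000 cells per well in 96-well plates in the same two media, divide day 8 viability by day 0 viability, and normalise to wild type.

When the blots are ready, I will read S303F first. If it fails to exceed wild type, the negatives tell me nothing and I will repeat the run. If it works, I will report a higher ratio as support for greater activation per receptor, and a rise that only follows total ERBB4 as pointing to abundance. Any variant still level with wild type will go into the table as "not detected in this model", with its growth value beside it.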